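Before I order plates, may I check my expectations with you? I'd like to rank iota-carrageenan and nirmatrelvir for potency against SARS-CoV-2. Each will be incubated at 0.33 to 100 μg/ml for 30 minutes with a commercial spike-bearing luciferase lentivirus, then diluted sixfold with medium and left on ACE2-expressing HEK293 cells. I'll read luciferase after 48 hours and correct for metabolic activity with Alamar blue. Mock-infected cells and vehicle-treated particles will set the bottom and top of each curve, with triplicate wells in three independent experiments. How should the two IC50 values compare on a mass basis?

A potency ranking requires that each compound can act on its target in the assay. A spike-bearing lentivirus reproduces attachment and entry, but everything afterwards, including reverse transcription, integration and luciferase expression, depends on lentiviral and host machinery.

Iota-carrageenan is a sulfated polymer that interferes with attachment and entry, so its mechanism is represented. Its sensitivity could differ from that against authentic virus because spike density, particle surface and host cells differ. That could plausibly shift its IC50 severalfold, but charge-based interference applies to both particles, so the activity is unlikely to be purely an artefact of the surrogate.

Nirmatrelvir inhibits the coronavirus main protease, which processes the viral polyproteins after entry. The lentivirus neither carries nor encodes this enzyme. Its own protease is an unrelated aspartyl enzyme that has already matured the particles. Using the same reporter for both drugs therefore cancels nothing, since it retains the target of one and omits the target of the other. The top dose is about 200 µM before dilution and 33 µM on the cells, so some off-target suppression is conceivable, but it would say nothing about main protease inhibition, even after Alamar blue correction.

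The sixfold dilution also affects the compounds differently. Carrageenan can act on particles during preincubation, whereas an intracellular inhibitor acts at the diluted concentration. This matters when reporting concentrations, but is minor beside the missing target.

Carrageenan should give an inhibition curve, with an IC50 roughly in the low µg/ml range, while nirmatrelvir should stay essentially flat and yield no meaningful IC50. The apparent win for carrageenan would not rank their potency against SARS-CoV-2, which nirmatrelvir inhibits at roughly tens to hundreds of nanomolar in suitable cells. A valid comparison needs both compounds tested against authentic virus in the same cells by a qualified containment laboratory. Otherwise, the plates can serve for a carrageenan entry assay, with nirmatrelvir as a negative control.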